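A bacterial geneticist naturally assumes that a mutant signalling enzyme is healthy if the reporter gene it controls behaves normally. Yet a badly impaired sensor kinase can retain enough activity to drive the whole response. Its defect emerges when the purified enzyme's rate is measured.

Immunologists meet something similar. White blood cells readily swallow beads offered by pipette, whether coated with antibody or with complement, although complement works less well in free suspension. Firm, prolonged contact possibly compensates for the poorer coating. In each case, an undemanding test awards a weak performer full marks.

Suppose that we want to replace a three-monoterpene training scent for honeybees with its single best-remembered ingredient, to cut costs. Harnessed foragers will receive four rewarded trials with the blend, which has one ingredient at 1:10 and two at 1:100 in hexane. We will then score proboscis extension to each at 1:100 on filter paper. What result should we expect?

The choice rests on a pass-or-fail response to a generous stimulus, and such responses stop rising once the input is adequate. Memory corresponds to kinase activity, extension to the reporter, and the strong puff to the insistent pipette. Expect a near tie, with each ingredient drawing about as many responses as the blend. We might then buy the cheapest, believing it equally well remembered.

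Training-strength tests hide unequal learning, probably through this ceiling, and matching the concentrations does not remove it. A memory cannot be purified like an enzyme, so make recall harder. Add a test of every ingredient at 1:1000, tenfold below the weakest training level, where the dominant one should stand out. That value rests on one odorant trio, so pilot it and verify that separate bees can learn and discriminate each ingredient there. Then present 1:1000 first, and choose the ingredient that keeps pace with the blend.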